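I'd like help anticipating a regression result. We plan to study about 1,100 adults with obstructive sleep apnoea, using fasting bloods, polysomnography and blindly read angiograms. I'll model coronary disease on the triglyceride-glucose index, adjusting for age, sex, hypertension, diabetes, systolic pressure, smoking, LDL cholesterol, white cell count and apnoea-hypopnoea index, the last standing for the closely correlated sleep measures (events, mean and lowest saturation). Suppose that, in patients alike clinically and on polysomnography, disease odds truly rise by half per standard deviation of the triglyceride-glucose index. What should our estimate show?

Let's ask what the coefficient responds to. It compares coronary disease odds between patients who differ in triglyceride-glucose index but match on our covariates. The supposed true effect also matches them on oxygen saturation, so the gap is whatever hypoxia the apnoea-hypopnoea index misses.

Could that leftover hypoxia supply the signal? It could plausibly raise both insulin resistance and coronary risk, but only the part independent of event frequency and our clinical variables counts, and the sleep measures are closely correlated. Suppose that remainder correlates with the index at 0.1 to 0.2 and raises disease odds by 30% per standard deviation. We get a bias of roughly 3% to 5%, moving 1.5 to about 1.55 or 1.6. If the index had no effect, we would see only about 1.05. Producing 1.5 from nothing would require implausibly strong links on both sides.

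Could adjustment hide the signal instead? Diabetes overlaps with the glucose component, but our supposed effect already compares clinically similar patients. That overlap therefore costs some precision without shrinking the effect we are estimating. If roughly half the patients have disease, we get a standard error near 0.07 on the log odds scale.

We should expect an adjusted odds ratio close to 1.5 per standard deviation, with a rough 95% confidence interval of 1.3 to 1.75, clearly excluding one. Substituting mean or lowest saturation for the apnoea-hypopnoea index is a reasonable sensitivity analysis and should barely move it.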